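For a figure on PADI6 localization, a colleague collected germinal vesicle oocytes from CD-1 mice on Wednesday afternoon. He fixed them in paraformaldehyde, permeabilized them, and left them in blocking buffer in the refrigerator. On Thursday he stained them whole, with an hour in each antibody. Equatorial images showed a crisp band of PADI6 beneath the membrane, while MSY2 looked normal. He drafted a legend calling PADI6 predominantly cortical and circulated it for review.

The legend is premature because of Wednesday night. After paraformaldehyde fixation, lattice proteins such as PADI6 can develop a false cortical ring with time, whether they spend it in antibody or in buffer. A short stain the next morning does not undo this, and more detergent is unlikely to help. Incompletely fixed protein probably redistributes, although that is unproven. MSY2 is much less susceptible, so its appearance does not validate PADI6.

He should repeat the experiment within one day.

1. Fix freshly collected oocytes for 30 minutes in 4% paraformaldehyde, then wash.
2. Permeabilize for 30 minutes in 0.5% Triton X-100.
3. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum.
4. Move straight into primary antibody for one hour at room temperature. Reaching this step without delay matters most.
5. Wash, incubate in secondary for one hour at room temperature, wash again, and mount.
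6. Draw intensity profiles across unsaturated equatorial images. Divide the cortical mean by the interior mean, leaving out the nucleus. At this stage, the ratio should be close to one.
7. Check any remaining cortical enrichment in paraffin sections or cryosections, where antibody reaches the interior directly.

If he needs an overnight break, it belongs after the primary, with the cells in buffer at 4 °C. Should a long primary ever be unavoidable, fixation in 10% neutral buffered formalin recovers some interior signal, more for PADI6 than for MATER.

This advice rests on limited evidence, and experience elsewhere is mixed. One hour is a workable duration and may not be the best one. He should test the explanation with his own antibody by dividing one collection between immediate staining and his original schedule. A higher ratio in the delayed cells would show that waiting biased the figure.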